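A hasty reader of a urea gel takes a fast DNA band as proof that a strand has cut itself. Yet salt carried into the loading buffer lets intact, guanine-rich strands fold tightly and run alongside the cut product, so molecules with no activity are scored as catalysts.

Similarly, an antibody fragment purified from bovine plasma can leave a sizing column as one symmetrical peak that also holds bovine light chains of similar size. In both cases, position is accepted as identity, and the expected molecule is credited with another's signal.

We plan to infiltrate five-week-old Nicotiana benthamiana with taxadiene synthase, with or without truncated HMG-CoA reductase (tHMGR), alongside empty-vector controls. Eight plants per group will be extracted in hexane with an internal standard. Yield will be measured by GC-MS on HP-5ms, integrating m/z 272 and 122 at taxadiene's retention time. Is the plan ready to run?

Here too, a position in a separation identifies one component of a crowded mixture, and anything travelling with it will be counted. The retention window corresponds to the gel band, and a leaf metabolite to the light chains. Because the booster itself raises that metabolite, replicates and empty vectors will support a gain that may not exist. Unlike folded DNA, the impostor is a separate compound, and has to be resolved on the column.

The plan needs changing. In this plant, HMGR, and especially tHMGR, raises a native compound that elutes about 0.1 minute before taxadiene and shares m/z 272, 257, 122 and 107. Add a group given tHMGR without the synthase, and acquire full scans over m/z 30–300. Look at the leading edge of the peak for the host compound's extra ions, 218, 203, 175 and 147. Adjust the oven program until a mixture of synthase-only and booster-only extracts gives separate peaks, and then integrate taxadiene alone.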